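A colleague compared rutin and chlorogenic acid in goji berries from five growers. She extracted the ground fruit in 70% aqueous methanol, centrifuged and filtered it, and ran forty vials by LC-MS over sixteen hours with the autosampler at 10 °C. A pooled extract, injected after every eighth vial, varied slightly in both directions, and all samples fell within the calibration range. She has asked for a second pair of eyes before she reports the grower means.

The run is sound, and she can report it as planned.

Goji extracts waiting overnight in the cold do deserve a moment's thought, because the fruit is rich in zeaxanthin dipalmitate. When that very apolar ester is extracted and concentrated for pigment analysis, chilling can steadily lower its signal, probably because it crystallizes in the vial. Such extracts belong at 20 °C, with an antioxidant to protect them.

Her analytes, however, are phenolics in aqueous methanol. That solvent leaves nearly all of the diester in the pellet, while rutin and chlorogenic acid remain comfortably dissolved at 10 °C at ordinary analytical concentrations. Cooling is a sensible way to slow their degradation, and the absence of a trend in the pooled injections agrees with that. Rerunning with a warmer tray would gain her nothing.

She should convert the areas with each compound's calibration curve, multiply by extract volume and any dilution factor, and divide by sample mass. She can then give each grower's mean with the spread among independent extractions, and keep the same tray setting next time.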